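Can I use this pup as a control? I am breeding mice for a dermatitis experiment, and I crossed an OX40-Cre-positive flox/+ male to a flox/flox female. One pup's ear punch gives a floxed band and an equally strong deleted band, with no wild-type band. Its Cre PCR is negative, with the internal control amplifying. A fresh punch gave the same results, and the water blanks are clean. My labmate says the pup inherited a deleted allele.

Your labmate is right, so leave this pup out of the control group. A strong deleted band can mislead in mice that carry OX40-Cre, because the driver recombines in healthy epidermis and ear punches contain plenty of it. Your pup has no Cre, so its keratinocytes cannot have generated the band that way. The usual interpretation holds: it has one floxed allele and one inherited deletion, consistent with this line's frequent recombination in the male germline. Record it as flox/deleted, check its siblings and pass Cre through mothers in future crosses.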